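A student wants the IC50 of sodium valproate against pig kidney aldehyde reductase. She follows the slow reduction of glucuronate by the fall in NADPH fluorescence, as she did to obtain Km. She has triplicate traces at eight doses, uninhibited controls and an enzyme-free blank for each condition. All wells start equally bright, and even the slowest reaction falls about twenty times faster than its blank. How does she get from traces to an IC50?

Start with what the detector sees. For dilute NADPH, fluorescence above background is F = a[NADPH], where a is the signal per unit concentration. An enzyme working at rate v makes the signal fall at S = av + d, where d is enzyme-independent drift. The blank falls at B, its own estimate of d. Therefore (S − B)/a = v + (d − B)/a.

The last term is the error. When turnover is slow and an inhibitor such as indomethacin dims NADPH, that term can outweigh v and make the result negative. Recalibrating a cannot change the sign, so one would stop the reactions and quantify product by chromatography and mass spectrometry.

Here, equal starting brightness shows that valproate leaves a unchanged, and the blank is only a twentieth of the smallest slope. The ordinary calculation therefore holds.

Because a cancels between wells, percent activity = 100 × (S − B)/(S₀ − B₀), where zero marks the uninhibited condition. She should use initial linear slopes, fit activity = 100/[1 + ([I]/IC50)^h] with slope factor h, and report that IC50.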